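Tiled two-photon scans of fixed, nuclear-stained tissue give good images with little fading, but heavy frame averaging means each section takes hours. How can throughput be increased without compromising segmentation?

Cut the averaging first, since segmentation usually tolerates much noisier images than the eye likes. Going from sixteen frames to four cuts scanning time by three quarters.

1. Record sixteen unaveraged frames in a few regions, including the dimmest and most crowded. Segment averages of 1, 2, 4, 8 and 16, and choose the lowest that keeps counts within about 5% of a hand count without extra merges or splits.
2. Raise the power, since you have little fading. About 1.4 times the power nearly doubles the signal and lets you halve the averaging. With fixed DAPI you may be able to go further, because bleaching can rise roughly in step with signal, so fewer, brighter frames cost about the same fading. This depends on dye, mountant and wavelength, so compare fading on fresh fields at equal total signal. Stop when signal gains flatten or damage appears, and recheck for clipping and for bleaching in tile overlaps.
3. Sample only as finely as needed. Pixels of 0.5 to 0.7 µm and z steps of 1.5 to 2 µm suit most nuclei, though tightly packed ones need finer steps.
4. Use bidirectional scanning with the phase corrected, keep overlap near 10%, and skip empty tiles using a quick overview.

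If noise still limits you, try Cellpose or StarDist, ideally fine-tuned on your faster images. For thin sections, a slide scanner or spinning disk will be far quicker, and if you only need density, systematic random sampling of fields can replace full tiling.

Validate the combined settings on one complete section, then keep them fixed across all groups.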